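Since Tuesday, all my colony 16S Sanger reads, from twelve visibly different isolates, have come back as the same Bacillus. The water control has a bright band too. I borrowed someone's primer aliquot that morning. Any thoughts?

The borrowed primer aliquot is almost certainly the place to start. A bright water control and one sequence from twelve different isolates mean that a shared ingredient contains Bacillus template, probably old amplicon, which easily outcompetes the DNA from a colony. The next candidates are your water or master mix, followed by a contaminated pipette.

Set the aliquot aside and make new primer dilutions from a clean stock, using unopened water, fresh master mix and filter tips. Run one no-template reaction with everything fresh, then others that each swap in just one old component: the borrowed primers, your water or your mix. Include a known non-Bacillus isolate with the fresh reagents as a positive control. Whichever swap brings the band back identifies the culprit, but discard anything else you opened since Tuesday if it could have been cross-contaminated.

If the all-fresh blank is also bright, clean the bench, racks and pipette exteriors with freshly diluted 10% bleach, leave it for ten minutes, and wipe with water. Ethanol won't destroy DNA. Then set up elsewhere with pipettes that never handle PCR products, and order new primers if the band survives that. Keep to 25 to 30 cycles, since higher numbers can bring up faint bands from bacterial DNA in the polymerase itself.

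Once the blank is clean, repeat all twelve from the plates. Suspend a barely visible touch of colony in 50 µl of water, heat at 95 °C for ten minutes, spin, and use 1 µl per 25 µl reaction. Any that now fail may never have amplified in the first place, so try a tenfold dilution or bead beating. Send two or three different-looking isolates for sequencing before paying for the whole set.

Disregard the identifications made since Tuesday, though the cultures themselves should be fine. Do tell the aliquot's owner, because their results may be affected too.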